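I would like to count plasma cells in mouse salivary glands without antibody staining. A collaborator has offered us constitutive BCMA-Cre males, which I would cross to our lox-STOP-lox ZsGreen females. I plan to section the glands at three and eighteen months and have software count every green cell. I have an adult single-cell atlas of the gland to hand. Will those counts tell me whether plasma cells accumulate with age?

Most people would first look up Tnfrsf17 (BCMA) in that atlas and find only antibody-secreting cells. However, the gene is also transcribed briefly in 4- to 8-cell embryos, and Cre marks all descendants permanently. Expect the whole gland, and the whole mouse, to be green. Use a direct BCMA reporter for your counts.

Before trusting any driver, inspect each stage from oocyte through early post-implantation development, even if its direct reporter looks clean. Ubiquitous labeling is known from just one BCMA-Cre and reporter pairing, so if you do cross, compare the first litter's blood and glands between carriers and noncarriers.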